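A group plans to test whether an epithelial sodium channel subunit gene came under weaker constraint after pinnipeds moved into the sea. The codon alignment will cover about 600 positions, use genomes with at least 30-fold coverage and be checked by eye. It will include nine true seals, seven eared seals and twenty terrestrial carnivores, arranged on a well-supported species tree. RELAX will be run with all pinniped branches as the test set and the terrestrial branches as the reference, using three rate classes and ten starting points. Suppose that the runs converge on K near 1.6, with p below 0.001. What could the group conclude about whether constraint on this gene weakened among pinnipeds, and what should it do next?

Taken at face value, your result points away from relaxation. RELAX raises each reference dN/dS value to the power K, so K above one pushes the classes away from neutrality, which it reports as intensified selection.

Could that be a technical accident? Good coverage and inspection make sequencing or alignment errors unlikely explanations, the tree is well supported, and agreement among ten starts argues against a poor optimum.

Does intensification mean tighter constraint, though? It need not, because one exponent governs every class. For illustration, a conserved class at 0.01 becomes 0.01^1.6 ≈ 0.0006, a change involving very few substitutions, while a class at 3 becomes 3^1.6 ≈ 5.8. The fit could therefore be driven by extra amino acid changes at a minority of sites. These might reflect adaptation, or lost constraint that the model describes poorly. The small p value does not distinguish between them.

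The remaining assumption is that pinnipeds behave as one group. True seals and eared seals have long separate histories, yet your test gives them a single K. Intensification in one family could conceal relaxation, or even gene loss, in the other. Nothing you describe excludes this, and a tidy codon alignment need not reveal loss, since stops and frameshifts are often masked during its preparation.

The group could therefore report intensification under the pooled model and no support for uniform relaxation. It could not conclude that constraint was maintained or strengthened throughout pinnipeds. I am confident of that limit, but whether either family actually relaxed remains open.

I would next test each family separately against the terrestrial branches, leaving the other pinnipeds out of the reference, and read the freely fitted rate classes and their weights alongside K. As one precaution, check each species' unedited gene for disabling mutations. If relaxation is being hidden, I would expect the affected family's conserved sites to shift toward a dN/dS of one.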